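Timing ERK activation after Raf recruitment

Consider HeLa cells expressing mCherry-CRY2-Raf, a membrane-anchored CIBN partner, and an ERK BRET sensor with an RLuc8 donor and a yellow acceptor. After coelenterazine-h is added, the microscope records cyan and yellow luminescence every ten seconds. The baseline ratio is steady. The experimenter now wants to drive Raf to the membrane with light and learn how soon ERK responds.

Stimulate with a single 100 ms pulse at 490 nm, through a filter that excludes light near 440 nm. Although CRY2 absorbs best around 450 nm, light in that region can dim RLuc8/coelenterazine-h emission for up to about two minutes.

The ratio does not cancel this dimming. Fractional losses of c in cyan and y in yellow multiply yellow/cyan by (1 − y)/(1 − c). Losing a tenth of the cyan alone would thus resemble an immediate 11% ERK response.

Focus using mCherry to avoid activating CRY2 early. Begin near 55 µW/cm², and find the lowest dose (irradiance multiplied by duration) that reliably sends the red tag to the membrane. Then deliver that pulse, with substrate present, to cells carrying the sensor without CRY2. Their ratio should remain flat. Inspect each channel, but let this control decide, since true energy transfer also lowers cyan and unlit cells cannot expose the artifact.

The evidence for 490 nm is limited, so treat it as a working choice to verify on your microscope.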